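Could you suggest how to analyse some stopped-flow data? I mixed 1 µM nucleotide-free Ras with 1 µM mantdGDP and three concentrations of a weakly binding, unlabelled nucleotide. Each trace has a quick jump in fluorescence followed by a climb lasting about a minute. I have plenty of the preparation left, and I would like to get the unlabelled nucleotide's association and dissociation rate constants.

The standard fit uses two binding reactions and credits the whole slow climb to competitor release, but Ras can climb slowly by itself. Roughly a quarter may need to convert from a non-binding state, which is inferred only from fitting.

First record protein and probe without competitor, for as long as your longest trace. Fit one-step binding numerically, allowing for the tail that equimolar mixing naturally gives. If an extra rise remains, add a reversible non-binding ⇌ competent step, starting at equilibrium. Then fit the control and competition traces together with shared constants.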